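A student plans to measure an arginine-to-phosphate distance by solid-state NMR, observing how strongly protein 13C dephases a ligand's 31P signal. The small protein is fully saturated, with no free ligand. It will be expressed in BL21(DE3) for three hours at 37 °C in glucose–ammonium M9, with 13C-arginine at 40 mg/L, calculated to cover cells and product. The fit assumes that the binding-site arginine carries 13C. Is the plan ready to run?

Model answer: Unbound ligand would dilute the dephasing, but this sample has none.

The weak point is that an isotopic composition has been inferred from a consumption estimate. When an organism can manufacture the nutrient being fed, such an estimate holds only if feedback stops manufacture and the supply goes where expected. Otherwise, homemade molecules dilute the label while growth looks normal.

BL21(DE3) can synthesize arginine from the unlabeled glucose and ammonium. Any ligand bound beside an unlabeled arginine will contribute phosphorus signal with little dephasing. A fit assuming full labeling could therefore give too long a distance, and a real salt bridge might be dismissed.

The plan needs a higher dose and a measurement of enrichment. Despite feedback inhibition, incorporation can follow a sigmoid, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L, roughly twice the calculated need. Loss to other pathways is plausible but unproven. The student should add 100–120 mg/L of free arginine at an OD600 of about 0.6 and induce after 30 minutes, reducing the volume if label is short. Because laboratories report mixed results, the student should compare the intact mass with that of unlabeled protein before packing the rotor, and put the measured labeled fraction into the fit.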